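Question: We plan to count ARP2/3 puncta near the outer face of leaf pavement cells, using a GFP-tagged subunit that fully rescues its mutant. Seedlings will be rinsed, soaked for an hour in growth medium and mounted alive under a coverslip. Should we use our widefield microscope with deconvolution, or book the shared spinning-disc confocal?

Best answer: Most people would ask whether GFP disables the subunit, but the rescue answers that.

I looked harder at the rinsing and soaking, since preparation can remove loosely bound material and make it seem rare. In aldehyde-fixed, detergent-treated leaves, ARP2/3 can be lost even though it resists Triton in microsomes, so immunostaining needs MBS crosslinking before and during fixation. However, washing out requires a way out. Your cells are alive, with intact plasma membranes, and growth medium won't extract a large intracellular complex. There is nothing to secure.

That leaves an ordinary choice of optics. Widefield collects haze from the tissue beneath, and puncta that move during a stack complicate deconvolution. The spinning disc rejects much of that haze and captures each plane quickly. Book it, prepare the seedlings as you describe, and keep exposure settings constant.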